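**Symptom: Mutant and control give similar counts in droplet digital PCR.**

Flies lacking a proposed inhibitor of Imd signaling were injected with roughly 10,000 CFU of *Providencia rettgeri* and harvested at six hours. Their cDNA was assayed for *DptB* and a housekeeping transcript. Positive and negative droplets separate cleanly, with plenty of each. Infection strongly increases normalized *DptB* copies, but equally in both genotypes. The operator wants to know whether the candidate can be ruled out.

The only immune target is a Diptericin, sampled during a strong response. Under these conditions it can completely miss the loss of an Imd inhibitor, perhaps because transcription is already maximal. More precise counting cannot recover a difference that the RNA lacks.

**Remedy:** Assay the same cDNA for *Attacin D*, which depends only on Imd in this infection and can exceed wild-type induction. Divide its copies by housekeeping copies, then divide by the mean ratio for infected wild type. Include unchallenged flies of both genotypes. Confirm an increase by rescue, even if *DptB* stays flat.

**Caution:** Do not substitute *Defensin* alone. With this bacterium it also receives Toll input, which can conceal a repressor of Relish-only transcription. Dependence shifts with the stimulus, so for a new challenge choose a transcript whose induction disappears in *Relish* mutants and persists in *spätzle* mutants.

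**Verification:** Findings differ between laboratories. Check that a *pirk* mutant exceeds wild type in your assay, and change the target or reduce the dose if it does not.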